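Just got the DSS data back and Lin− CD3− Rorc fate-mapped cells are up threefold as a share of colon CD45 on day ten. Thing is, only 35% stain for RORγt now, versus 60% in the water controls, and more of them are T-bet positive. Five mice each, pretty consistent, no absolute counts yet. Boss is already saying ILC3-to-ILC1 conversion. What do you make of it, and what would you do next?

First I'd exclude T cells with CD5, because they could account for much of this result. Rorc-Cre labels essentially all αβ T cells, and activated ones can downregulate CD3 and TCRβ together, looking just like your T-bet+ population in every mouse. They can make up a large part of this gate even in healthy colon, but they keep CD5.

Stain spare cells or a few new DSS and water mice with CD5 in its own channel, setting the boundary with a fluorescence-minus-one control and each sample's T cells. Multiply each mouse's frequency by its CD5-negative fraction, then reassess RORγt and T-bet in those cells. In the existing files, see whether the extra cells hug the CD3 boundary, and check CD127, NKp46 and NK1.1 if you have them, though T cells express CD127 too. Compare RORγt intensity in any Th17 cells as well, since poorer staining in inflamed tissue could mimic loss.

If the shift survives, conversion is plausible but still unproven. The fate label records past Rorc expression, and 40% of your control cells already lack RORγt. Expansion or recruitment of any existing ex-ILC3s among them could give the same picture. Notice also that, before correction, RORγt+ cells have risen from 0.6 to about 1.05 relative units of CD45, while negative cells went from 0.4 to 1.95. Both compartments increased in share, one much more.

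Then repeat with five or six mice per group at baseline and around days five, ten and fourteen, using counting beads and the whole colon. Keep CD5 and include intracellular CD3, TCRβ, TCRγδ, Eomes to identify NK cells, CCR6, NKp46, NK1.1 and Ki-67. Prefix briefly with 2% formaldehyde to retain the reporter. A wave of RORγt and T-bet double-positive cells preceding the negative population would support conversion, while preferential Ki-67 in already negative cells would favour expansion. A four-hour stimulation with brefeldin A, using IL-12 plus IL-18 or IL-23 plus IL-1β, will show whether output shifts from IL-22 towards IFNγ.

The direct test is to label ILC3s before DSS with an inducible Rorc-driven Cre, allowing a tamoxifen washout. Failing that, transfer highly purified, CD5-negative, RORγt reporter-positive ILC3s into Rag2/Il2rg-deficient mice and compare DSS with water, since transfer alone promotes some conversion.

For now, I'd tell your boss that you have an enrichment of CD3-negative fate-mapped cells that may include many T cells, and that CD5 staining and counts come next.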